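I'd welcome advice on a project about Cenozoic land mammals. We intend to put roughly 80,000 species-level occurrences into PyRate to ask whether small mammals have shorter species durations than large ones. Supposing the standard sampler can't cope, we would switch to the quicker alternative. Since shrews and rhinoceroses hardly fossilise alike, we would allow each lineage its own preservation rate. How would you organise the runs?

Avoid pairing the quick Gibbs sampler with -mG, the setting for lineage differences. In PyRate v3, that pair gives sporadic posterior jumps, even deep into a run, for some big brachiopod and bivalve genus datasets. Whether mammal species behave likewise is unsettled, so begin with the same precaution.

Unequal preservation is central to your question, because poorly recorded species can look short-lived. First try Metropolis-Hastings with -mG on subsets small enough to converge, each containing both size classes.

For the full table, use Gibbs without -mG. Choose the preservation model with -PPmodeltest, using -pP 1.5 0 for time-variable Poisson. Give ten age-randomised replicates 10 million iterations each, drop the first tenth, and continue until effective sample sizes top 200. Look for late jumps and compare preservation in every bin before combining. If replicates are far apart, repeat the furthest two with fresh seeds on the same ages, and require each to match its original.

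That simpler model ignores differences between shrews and rhinoceroses, so present it as the overview and base the body-size conclusion on the converged subsets.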